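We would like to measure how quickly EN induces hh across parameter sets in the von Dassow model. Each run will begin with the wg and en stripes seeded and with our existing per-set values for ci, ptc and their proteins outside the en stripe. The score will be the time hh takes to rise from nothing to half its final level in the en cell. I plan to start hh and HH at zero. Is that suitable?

Yes, start both at zero. Zeros cause trouble in this model when the question is whether a set can pattern and the start omits regulators that are already expressed. That applies to ci and ptc, which precede en, and leaving their subnetwork empty misses most capable sets. Your plan already supplies them.

Your score, however, is the rise of hh from nothing. Loading hh at its steady state would put it past the halfway mark before EN had done anything, building in the very outcome you want to time. HH protein is made from that transcript, so it should begin at zero too.

Set hh and HH to zero in every cell and keep the other starting values as planned. Integrate until hh settles in the en cell, then read off the first time it reaches half of that final level, interpolating between saved points. Record sets without sustained induction separately, since they have no meaningful half-rise time. Go ahead with the runs as you have designed them.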